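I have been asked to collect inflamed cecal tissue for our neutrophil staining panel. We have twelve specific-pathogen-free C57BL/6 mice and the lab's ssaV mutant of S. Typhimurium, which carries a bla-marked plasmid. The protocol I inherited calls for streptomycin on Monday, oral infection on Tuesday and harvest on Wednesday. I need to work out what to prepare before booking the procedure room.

Wednesday's tissue has to be inflamed, and this strain lacks SPI-2 function. I would have trusted its intact SPI-1, but the microbiota left by streptomycin can permit dense colonization with hardly any day-one colitis. Ampicillin is more reliable and can give roughly a hundredfold more fecal lipocalin-2. Once I have confirmed the strain's resistance, I will instead gavage 20 mg ampicillin per mouse, 24 hours before infection. The evidence covers few colonies, so I will pilot ours first, looking for day-one lipocalin-2 well above 200 ng/g and colitis on histology.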